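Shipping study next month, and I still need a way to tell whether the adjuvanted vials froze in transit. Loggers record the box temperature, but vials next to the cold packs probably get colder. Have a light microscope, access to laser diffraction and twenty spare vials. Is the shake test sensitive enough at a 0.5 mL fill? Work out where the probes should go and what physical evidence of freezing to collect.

Yes, assuming an aluminum adjuvant, the shake test should work at 0.5 mL, though the short liquid column is harder to read. Confirm it on your formulation and use laser diffraction as the quantitative backup. It isn't valid for emulsions, where you would look at droplet size and separation.

1. Keep five spares at 2 to 8 °C, freeze five solid overnight at minus 20 °C, and hold four at about minus 5 °C for a few hours to mimic a marginal excursion. Record which actually freeze, since vials can supercool without damage. Use the remaining six as probe vials, or use buffer-filled dummies and ship those six as sentinels.

2. Tape fine thermocouples to the vials, with two against cold packs, one in a bottom corner, one at the top, one in the center and one beside the box logger. Check them in ice slush first and log every 30 seconds or faster. A sudden rebound toward zero during cooling indicates ice formation.

3. Put unopened test vials beside each probe and record their positions. Try a dummy packout first with the coldest packs your procedure allows, because the first few hours are often the riskiest.

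4. On arrival, shake each vial alongside thawed frozen and unfrozen controls for 10 to 15 seconds, then photograph them against backlighting for 30 minutes. Damaged vials show flakes and settle faster. Have someone score them blind, viewing below the label.

5. Examine about 10 µL at 100 to 400 times magnification, using phase contrast if available. Freezing turns fine, even particles into large, compact clumps.

6. Run diffraction last, comparing D50 and D90 with the control ranges. Stir gently and avoid sonication, which can break up the evidence. Check beforehand that one vial gives enough obscuration, and use a small-volume cell if needed.

Call a vial freeze-damaged when two physical tests agree. If the marginal controls freeze but pass the shake test, rely on microscopy and sizing instead.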